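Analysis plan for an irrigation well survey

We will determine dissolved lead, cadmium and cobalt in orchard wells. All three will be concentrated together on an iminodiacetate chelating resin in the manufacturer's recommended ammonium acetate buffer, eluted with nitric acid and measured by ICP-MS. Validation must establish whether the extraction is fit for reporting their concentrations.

Spike recovery will be the measure of extraction performance. Recovery can mislead when it is offered as evidence that an aptamer recognises lead, because control DNA on Sepharose also retains lead in several common buffers. Our resin carries no DNA and is meant to collect all three metals. Their joint retention is the desired result, so neither a sequence control nor a change of medium is needed.

Each batch will include a procedural blank, a certified reference water, and paired spiked and unspiked portions of well water. All will be buffered, loaded, washed and eluted according to the manufacturer's instructions. Calibration standards will match the acid strength of the eluates.

For each metal, percentage recovery will be 100 times the difference between the amounts found in the spiked and unspiked portions, divided by the amount added. Well concentrations will be the blank-corrected eluate concentrations multiplied by the ratio of eluate volume to sample volume.

We will use the recommended acetate buffer and accept batches in which all three metals meet the laboratory's usual recovery, blank and precision limits.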